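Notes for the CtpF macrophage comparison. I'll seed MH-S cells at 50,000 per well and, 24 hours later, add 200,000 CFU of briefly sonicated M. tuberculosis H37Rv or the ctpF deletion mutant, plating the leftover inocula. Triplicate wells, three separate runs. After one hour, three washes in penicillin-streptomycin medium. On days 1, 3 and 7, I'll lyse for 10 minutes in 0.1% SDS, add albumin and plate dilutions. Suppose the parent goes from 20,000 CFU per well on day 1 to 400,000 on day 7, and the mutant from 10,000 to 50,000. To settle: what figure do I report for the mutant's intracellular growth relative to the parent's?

Plating a lysate counts the viable bacteria recovered from the well, which reflects both how many got in and how much they multiplied afterwards. Dividing each strain's day 7 count by its own day 1 count removes differences in inoculum and uptake. The mutant might tolerate the streptomycin washes or SDS less well, but the washes are brief and precede the baseline, and lysis is identical each day, so a constant fractional loss cancels in that ratio.

The parent increases 400,000/20,000, or 20-fold, and the mutant increases 50,000/10,000, or 5-fold. I'll report that the mutant's net expansion from day 1 to day 7 is 25% of the parent's, a fourfold or 0.6 log10 deficit. The eightfold gap on day 7 includes the twofold gap already present on day 1, which I'll report separately. The growth corresponds to about 2.3 doublings against 4.3, so I'll label the 25% as relative fold increase. I'll calculate it within each run and give the geometric mean and confidence interval across the three runs.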